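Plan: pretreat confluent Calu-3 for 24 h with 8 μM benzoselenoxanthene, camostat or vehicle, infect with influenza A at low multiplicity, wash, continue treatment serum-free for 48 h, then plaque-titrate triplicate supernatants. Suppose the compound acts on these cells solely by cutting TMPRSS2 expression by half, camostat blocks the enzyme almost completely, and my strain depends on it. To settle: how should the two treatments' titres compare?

I start with what TMPRSS2 does for the virus: it cleaves haemagglutinin so that new particles can enter the next cell. At low multiplicity, the 48 hour yield depends on several rounds of spread, so any shortfall in cleavage compounds. Camostat removes nearly all the activity, whereas the compound leaves about half the enzyme. If the enzyme is normally in excess, that half could cleave almost everything, and even if it is limiting, a good share of the progeny should still be activated.

Could the compound lower the titre by making the cells sick? Three days of exposure, two without serum, would ordinarily make me wonder. But to match camostat, toxicity would have to cut virus production substantially, and the premise is that the compound does nothing to these cells except halve TMPRSS2 expression. Losing half of this protease should not itself harm them, so I can set that aside.

I also wonder about the plaque assay, since trypsin can activate uncleaved particles and make them countable. That could raise the apparent titre from camostat wells, but it cannot restore the rounds of infection that never happened in the Calu-3 layer. Those wells would contain mostly the output of the few initially infected cells, so the gap could narrow without the order reversing.

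I therefore expect camostat to give clearly the lowest titre, with the benzoselenoxanthene well above it and either modestly below vehicle or indistinguishable from it. As rough estimates, camostat might lower the titre a hundredfold or more, and the compound by anything from nothing to severalfold, depending on how limiting the enzyme is. If the compound matched or beat camostat, I would doubt the assumed mechanism and check viability and haemagglutinin cleavage.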